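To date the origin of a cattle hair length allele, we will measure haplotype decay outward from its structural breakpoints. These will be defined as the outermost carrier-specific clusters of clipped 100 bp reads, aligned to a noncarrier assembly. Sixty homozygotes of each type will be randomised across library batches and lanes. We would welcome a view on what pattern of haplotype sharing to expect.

Batch artefacts would be most reviewers' concern, but randomisation makes them unlikely to follow genotype.

Mine is that the boundaries are read from a map that may omit the very thing being mapped. Material from an omitted region tends to be filed under something similar, so one local difference can leave marks far apart.

You should expect sharing to decline with distance from the true variant. However, if carrier-only sequence sends reads to a distant repeat, you would treat the ordinary DNA in between as part of the event. Measuring outward from that false edge would leave out shared sequence, making the haplotypes look too short and the allele too old.

Clipping can be exact to the base and confined to carriers at a site where nothing is broken. Please therefore add long-range PCR and long-read sequencing across every cluster, in both homozygous groups. Build the recovered allele into the assembly at the position given by its flanks, and realign the cohort. Measure decay from its junctions once you have confirmed that all the clusters, including the distant ones, are gone.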